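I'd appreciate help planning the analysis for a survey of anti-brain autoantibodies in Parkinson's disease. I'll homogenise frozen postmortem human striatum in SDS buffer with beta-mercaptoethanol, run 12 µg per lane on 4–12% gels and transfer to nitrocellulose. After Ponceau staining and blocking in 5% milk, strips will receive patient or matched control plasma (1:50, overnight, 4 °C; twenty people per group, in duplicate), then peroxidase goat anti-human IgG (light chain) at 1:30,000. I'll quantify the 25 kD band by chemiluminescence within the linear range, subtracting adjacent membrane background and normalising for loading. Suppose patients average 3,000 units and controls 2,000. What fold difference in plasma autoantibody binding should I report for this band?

Dividing 3,000 by 2,000 gives 1.5-fold, provided that the whole band comes from plasma antibodies bound to a brain antigen.

The difficulty is that 25 kD is where reduced immunoglobulin light chain runs. Postmortem striatum retains the donor's blood, beta-mercaptoethanol releases the light chains from that IgG, and your secondary recognises them directly. As a rough estimate, a blood content of 1–2% would put a few nanograms of light chain in each lane, which is readily detected by chemiluminescence. You should expect this band even without plasma, and subtracting adjacent membrane will not remove it.

Both groups share this signal, but an added constant does not cancel in a ratio. If it contributes 1,000 units, the plasma-dependent difference is twofold, and if it contributes 1,500, the difference is threefold. The 1,000-unit excess may be real if it holds up across individuals, but its baseline is unknown.

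Run secondary-only strips from the same homogenate alongside the others at the same exposure, and subtract their 25 kD signal before comparing groups. If that signal dominates, deplete tissue IgG before denaturation or use an Fc-specific secondary, which moves the interference to about 50 kD.

You cannot report a fold difference in autoantibody binding from these numbers alone, and 1.5 would probably understate a real one.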